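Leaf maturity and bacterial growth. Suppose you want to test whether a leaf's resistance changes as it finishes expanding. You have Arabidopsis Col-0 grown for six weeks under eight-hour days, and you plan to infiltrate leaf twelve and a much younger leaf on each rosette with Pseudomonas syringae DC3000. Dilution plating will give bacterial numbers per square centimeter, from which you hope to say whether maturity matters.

The answer can depend on the strain. Wild type may show no age difference where a coronatine-deficient mutant grows more in young leaves. Because laboratories obtain different results, check your own plants with both. Infiltrate them separately at OD600 0.0002, counting at day zero to confirm delivery and again at 48 hours. Subtract mature from young mean log₁₀ CFU/cm² for each strain, and test the age × strain interaction. A clearly larger mutant gap demonstrates masking without identifying its cause. Include the mutant before concluding that maturity makes no difference.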